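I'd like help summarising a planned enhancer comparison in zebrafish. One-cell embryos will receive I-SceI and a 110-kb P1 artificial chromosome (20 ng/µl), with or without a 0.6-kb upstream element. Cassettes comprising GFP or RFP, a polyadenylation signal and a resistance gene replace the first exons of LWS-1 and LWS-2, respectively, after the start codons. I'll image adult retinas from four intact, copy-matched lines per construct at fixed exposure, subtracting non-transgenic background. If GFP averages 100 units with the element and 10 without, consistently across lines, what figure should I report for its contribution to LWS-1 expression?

The comparison rests on GFP tracking LWS-1 promoter activity equally well in both constructs. I-SceI assists integration and has no continuing role in the adult retina, while any toxicity from the injected DNA affects founders rather than established lines. Integration site, copy number and breakage could matter much more, but consistent results from four intact, copy-matched lines make them implausible sources of a tenfold difference.

The cassettes do more than supply colour. Their polyadenylation signals end transcription before the remaining opsin exons, so extra opsin should not disturb the cones, and the native genes remain intact. The retained resistance genes could, however, encourage silencing or compete for the enhancer. To distort the ratio substantially, they would have to affect one construct much more than the other. Both carry the same cassettes, and a marker used for bacterial selection is unlikely to provide a strong competing promoter in cones. The LWS-2 promoter may also share the element, but that is part of the natural arrangement being tested.

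Imaging introduces retinal autofluorescence, screening by pigment and possible spillover from RFP. Non-transgenic subtraction handles the first, matched preparation makes the second similar in both groups, and ordinary filters keep the third small. Even a residual error of two units in the weaker signal would only move the estimated loss between 88% and 92%. Provided that the brighter retinas do not saturate the detector, the ratio should hold.

The figure to report is a 90% reduction in LWS-1 reporter expression on deleting the element, calculated as (100 − 10)/100, or equivalently tenfold higher expression with it. This describes dependence on the element in adult retina within the 110-kb construct, and it combines any changes in the number of expressing cones and their brightness.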